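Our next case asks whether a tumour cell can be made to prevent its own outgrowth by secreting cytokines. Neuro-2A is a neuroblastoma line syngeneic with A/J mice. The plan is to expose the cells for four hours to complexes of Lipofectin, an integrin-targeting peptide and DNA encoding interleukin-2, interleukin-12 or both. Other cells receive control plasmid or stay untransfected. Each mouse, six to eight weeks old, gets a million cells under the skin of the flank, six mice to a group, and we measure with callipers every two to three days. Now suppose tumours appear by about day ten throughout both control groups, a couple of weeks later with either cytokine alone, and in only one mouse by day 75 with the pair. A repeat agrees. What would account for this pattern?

Your callipers register a lump, which reflects how many cells survived injection, how fast they divided and how many the host removed. A missing lump could therefore mean damaged cells as well as rejection, and cationic lipid complexes can certainly be toxic.

If the cytokines did nothing and transfection were responsible, though, the control-plasmid cells should lag too. Instead they form tumours by day ten, just like untransfected cells. With a rough doubling time of two days, a fortnight's delay would require losing about 99% of the inoculum, and preventing growth would take more still. Provided total DNA and lipid are comparable, handling damage on that scale confined to the cytokine groups is implausible. The same control argues against bacterial DNA or the peptide provoking the rejection.

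Could making the cytokines itself stop the cells dividing? The empty plasmid doesn't test that, but these cytokines act mainly on lymphocytes, and transient transfection leaves many cells expressing little or nothing. A burden confined to the producers would leave those others to grow almost on schedule. Protection this strong requires an effect on the non-producers too, which secreted cytokines recruiting the host readily supply. A few days of growth in culture would check the point.

The likeliest account is a local, cytokine-driven host response. IL-2 expands and activates NK and T cells, while IL-12 drives interferon-gamma production and cytotoxicity and also restrains new blood vessels. Each increases responsiveness to the other. Either alone kills or holds back much of the inoculum, but survivors grow out as expression fades. Together they usually eliminate it before that happens, leaving five of six mice tumour-free at day 75. So the cells can prevent their own outgrowth in this model. Lymphocyte depletion would identify the effectors, and rechallenge with untransfected cells would show whether memory formed.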